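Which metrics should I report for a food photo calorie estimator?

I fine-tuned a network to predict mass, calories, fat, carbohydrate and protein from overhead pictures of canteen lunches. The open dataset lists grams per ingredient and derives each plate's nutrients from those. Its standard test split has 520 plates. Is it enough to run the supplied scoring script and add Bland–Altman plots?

Those will do once you have checked what the script treats as truth. Suppose 15 g of oil was entered as 1,500 g. That plate gains about 13,000 kcal, and a sensible prediction becomes an enormous underestimate. Because the SD depends on squared deviations, such slips in under 1% of plates can stretch agreement limits severalfold, even tenfold. Protein would look fine here, since oil supplies none.

Before opening your predictions, work through the first three steps.

1. Summarize every target in each split with quartiles, SD, minimum and maximum, looking for impossible lunches. Skew is normal.
2. Check ingredient weights against ordinary servings and stated totals, even when the total seems reasonable.
3. Look at the flagged photos. Amend only independently supported mistakes, rebuild mass and all nutrients, keep real big meals, and exclude unfixable ones. Record each edit.
4. Run the script on both original and amended labels. For d = prediction − reference, give MAE = mean(|d|), percentage error = 100 × MAE / that version's reference mean, and limits = mean(d) ± 1.96 × SD(d).

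Publish both, with the numbers amended and excluded. If your split proves clean, one run is enough.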